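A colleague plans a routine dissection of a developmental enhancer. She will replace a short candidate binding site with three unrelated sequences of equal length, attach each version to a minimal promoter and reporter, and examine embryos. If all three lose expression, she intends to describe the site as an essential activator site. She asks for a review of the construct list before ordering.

The list needs a construct lacking the site and the region around it, preferably two nested truncations, run alongside the intact enhancer. An internal deletion is an option, though it also changes spacing.

Your three replacements all leave the surrounding region in place. The mouse Shh limb enhancer can be silenced by different substitutions at a site whose removal by truncation leaves a working reporter. The damaged region probably disables the remainder.

Should your deletion also reduce expression, the activator reading is supported, bearing in mind that other sites went with it. Should it stay active while the replacements are silent, flip the local segment in both normal and substituted versions, and vary the breakpoints. Rescue with an active normal inversion demonstrates context dependence. Before discarding the activator, especially without rescue, mutate its neighbors alone and together with it: deletion could have removed both an activator site and an opposing repressor site. Dispensability for a distant gene requires an endogenous edit.

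Add the deletions to this order, and hold the inversions until the results conflict.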